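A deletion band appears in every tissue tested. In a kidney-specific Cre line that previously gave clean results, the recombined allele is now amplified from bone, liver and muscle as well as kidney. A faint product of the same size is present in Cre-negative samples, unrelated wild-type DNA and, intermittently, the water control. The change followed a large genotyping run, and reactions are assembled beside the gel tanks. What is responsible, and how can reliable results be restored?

This is almost certainly carryover of PCR product from the large genotyping run. Opening tubes at the gel tanks spreads amplicon onto pipettes, racks and reagents, and neither leaky Cre nor germline deletion could put a band in water or unrelated wild-type DNA.

Move reaction setup to a clean area, ideally another room, with dedicated pipettes, filter tips and lab coat, and never bring anything back from the gel bench. Discard open water, buffers, master mix and working primers, and reorder primers if the stocks were opened there. Clean surfaces with fresh 10% bleach for ten minutes, then rinse, since ethanol does not destroy DNA.

First run about eight water controls with fresh reagents, as one blank can miss intermittent contamination. Once those are clean, extract fresh tissue alongside an extraction blank and a wild-type sample, handling kidney last and keeping to about 30 cycles. A band in the extraction blank alone implicates the extraction reagents or tools. If contamination persists, use primers lying outside the old amplicon. Adding dUTP and uracil-DNA glycosylase prevents recurrence but will not remove the existing product.

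Repeat any genotyping done since the large run. Only if a mouse still shows widespread deletion with clean controls should you investigate germline recombination.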